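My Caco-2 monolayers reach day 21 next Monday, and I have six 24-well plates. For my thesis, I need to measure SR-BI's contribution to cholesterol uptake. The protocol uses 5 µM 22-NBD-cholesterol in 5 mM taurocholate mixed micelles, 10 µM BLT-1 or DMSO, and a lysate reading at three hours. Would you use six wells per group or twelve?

With either number, expect BLT-1 wells to read about 100% of DMSO. Order 21-methylpyrenyl-cholesterol, whose uptake should fall by over 60% under those conditions. The NBD probe can miss that entire contribution.

On Monday, cross the two probes with 2 or 5 mM taurocholate and with drug or DMSO. Wash in buffer with 2 mM taurocholate, lyse with 0.5% SDS, and measure pyrene at 330/400 nm and NBD at 470/530 nm using standards in lysate.

The extra taurocholate should boost pyrene over tenfold and NBD only slightly. BLT-1 should lower pyrene alone. Should both decline, see whether that survives SR-BI removal. Should neither, check your stock and SR-BI expression. Base the final replicate count on pyrene's effect and variance across independent cultures.

This pilot matters because not every lab sees the same behaviour. NBD uptake can drop with 50–100 µM ezetimibe in Caco-2 cells, or in SR-BI-deficient mouse macrophages, so test ezetimibe and transporter knockdown before presenting it as passive.

If only NBD is available, a null result is no evidence against SR-BI.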